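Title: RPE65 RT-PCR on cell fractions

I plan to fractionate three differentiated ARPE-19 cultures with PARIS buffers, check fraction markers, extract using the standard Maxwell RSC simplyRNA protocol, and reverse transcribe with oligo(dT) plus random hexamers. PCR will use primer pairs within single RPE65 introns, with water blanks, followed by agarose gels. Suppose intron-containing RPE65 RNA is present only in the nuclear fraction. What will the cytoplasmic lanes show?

Primers within a single intron amplify genomic DNA and unspliced RNA identically, and your water blanks cannot distinguish them. For DNA to produce cytoplasmic bands, though, it must both escape the nuclei and survive extraction. PARIS fractionation leaves nuclei largely intact, and the standard simplyRNA protocol includes DNase I. Together these should leave too little for a convincing band at ordinary cycle numbers. A no-RT reaction is still useful, chiefly for the nuclear fraction, where the DNA load is much greater.

Nuclear RNA could also leak during fractionation, and random hexamers would copy it. However, intronic RPE65 RNA is probably scarce in ARPE-19 cells, so slight leakage should give at most a trace with heavy cycling. Substantial leakage should show in your fraction markers, particularly if you include a nuclear RNA such as NEAT1.

I would expect your cytoplasmic lanes to show no band of the predicted size, like the water blanks, while the nuclear lanes show the intronic products. Amplifying a spliced housekeeping transcript from the same cytoplasmic cDNA will confirm that those empty lanes had usable template.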